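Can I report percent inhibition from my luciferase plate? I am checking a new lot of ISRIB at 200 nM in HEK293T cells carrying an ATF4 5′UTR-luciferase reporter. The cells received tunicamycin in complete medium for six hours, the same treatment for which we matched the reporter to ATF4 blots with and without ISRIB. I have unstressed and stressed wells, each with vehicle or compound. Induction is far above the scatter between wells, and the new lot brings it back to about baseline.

**Best answer:** The usual approach is to let luciferase stand in for ATF4, and its weakness is that a reporter validated under one stress can mislead under another. During cysteine/methionine starvation, the reporter rises only weakly, and ISRIB can return it to baseline while endogenous ATF4 is only partly reduced. A starvation experiment would therefore need its own blot.

Your cells, however, received tunicamycin in complete medium. That is ER stress, where the two readouts agree, and you have already matched them under this very treatment. Your induction also leaves plenty of range for seeing a leftover response. Go ahead with the plate you have.

Average the replicate wells for unstressed vehicle (U), tunicamycin plus vehicle (S), and tunicamycin plus ISRIB (I). Percent inhibition is 100 × (S − I)/(S − U). Calculate it for each independent run and give the mean and spread. A value near 100% shows that the new lot is active and essentially blocks this response. You do not need another blot for this lot check.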